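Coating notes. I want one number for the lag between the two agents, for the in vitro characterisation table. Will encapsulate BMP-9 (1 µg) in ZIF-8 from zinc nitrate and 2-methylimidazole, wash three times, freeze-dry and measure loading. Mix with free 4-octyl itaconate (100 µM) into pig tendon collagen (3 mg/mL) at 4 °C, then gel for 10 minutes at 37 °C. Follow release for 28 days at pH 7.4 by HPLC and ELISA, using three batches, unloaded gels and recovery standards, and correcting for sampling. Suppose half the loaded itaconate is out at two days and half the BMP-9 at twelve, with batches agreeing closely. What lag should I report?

Let's check what else the ingredients do before we subtract. Collagen usually comes dissolved in acid, which attacks ZIF-8, so we should neutralise it before adding the particles. Extensive damage would probably give an early BMP-9 burst, however, and a twelve-day half-release time argues against that. The itaconate is also an acid and can bind zinc, but 100 µM is little challenge to a buffered gel.

Then we have the release medium. Acidity would speed ZIF-8 breakdown, and phosphate can erode it even at neutral pH. To erase the order, though, BMP-9 would have to emerge about six times faster, catching a free small molecule while still having to leave both carrier and gel. Drift in a regularly replenished pH 7.4 buffer is very unlikely to do that. Behaviour at another pH is a separate question, and any phosphate effect is already part of the measured curve, so we simply name the medium.

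We should report a lag of about 10 days, defined as the difference between the times to 50% release of the loaded amounts: 2 days for 4-octyl itaconate and 12 days for BMP-9. We add the spread across batches and footnote the medium, temperature and pH 7.4.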